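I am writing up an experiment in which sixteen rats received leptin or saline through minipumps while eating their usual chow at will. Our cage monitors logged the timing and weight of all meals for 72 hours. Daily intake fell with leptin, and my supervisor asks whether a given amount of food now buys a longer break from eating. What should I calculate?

The usual satiety ratio, break length over meal weight, overlooks food remaining from previous meals and attributes baseline waiting to the latest one.

Instead, track each rat's gut contents with square-root emptying, beginning at zero after a long pause. Each meal leaves F = max(0, √F_last − k × preceding break/2)² + grams eaten. Pick the k that best predicts held-out saline breaks, and use it for everyone.

Regress the following break on F, treatment and their interaction, with random rat intercepts, separately by day and night. A steeper leptin slope means more delay per gram, though slower emptying could also produce it.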